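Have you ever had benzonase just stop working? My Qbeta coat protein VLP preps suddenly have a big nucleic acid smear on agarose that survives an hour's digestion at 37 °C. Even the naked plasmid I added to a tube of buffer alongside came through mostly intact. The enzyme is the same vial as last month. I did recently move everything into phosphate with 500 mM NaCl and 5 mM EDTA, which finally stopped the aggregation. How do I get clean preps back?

Your new buffer is almost certainly responsible. Benzonase needs 1 to 2 mM free magnesium, which the EDTA removes, and both 500 mM NaCl and high phosphate inhibit it. To confirm, digest plasmid in your buffer and in 50 mM Tris pH 8 with 2 mM MgCl2. Replace the vial only if both fail.

There are two good fixes:

- I would digest at the lysate stage, in that Tris and magnesium buffer with up to 150 mM NaCl, using 50 U/mL for an hour at 37 °C. Then add the salt and EDTA back.
- If the particles aggregate even briefly in low salt, use a salt-active nuclease in Tris pH 8 to 8.5 with 500 mM NaCl and 5 mM MgCl2. Dialysing into this should also let you rescue existing preps.

Remove fragments and enzyme by size exclusion into your storage buffer. Simply adding magnesium to the current buffer leaves the salt inhibition and risks precipitating magnesium phosphate.

Expect some nucleic acid staining at the VLP band itself, because Qbeta packages host RNA that benzonase cannot reach. If you need empty particles, disassemble them, remove the RNA and reassemble.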